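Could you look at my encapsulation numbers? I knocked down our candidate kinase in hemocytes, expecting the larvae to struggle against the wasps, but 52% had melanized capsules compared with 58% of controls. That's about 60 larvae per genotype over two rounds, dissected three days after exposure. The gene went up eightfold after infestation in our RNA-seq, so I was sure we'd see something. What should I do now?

These numbers show no detectable effect. The six-point drop has a 95% confidence interval of roughly 18 points either way, so a severe defect is unlikely with this cross, though a modest one is possible. Induced genes are often dispensable, but I'd check the knockdown before concluding that.

1. Confirm that your driver is active in the cells making the kinase. HmlΔ-Gal4 fades in lamellocytes, and your eightfold rise could simply reflect their appearance after infestation. Check with UAS-GFP, and if they are dark, switch to Tep4-Gal4, which is active in both progenitors and lamellocytes. Use the later msn-Gal4 if lamellocyte numbers then fall, or He-Gal4 if you need plasmatocytes covered too.
2. Measure the transcript by qPCR in hemocytes from infested larvae. With Tep4-Gal4, sort the lamellocytes or stain for the protein, since spared plasmatocytes can mask knockdown. If it is down less than about 70%, try 29°C, a second hairpin or a mutant, since residual kinase often suffices.
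3. If knockdown is good, run one sharper experiment, because day three scoring can miss a delay. Score blind at 24, 48 and 72 hours, separating partial from complete capsules and noting live wasp larvae. Count only parasitized hosts and include mys RNAi as a positive control. About 100 larvae per genotype per time point, over three rounds, should detect a 20-point drop.

If that is negative too, I'd move to the next candidate, unless an obvious paralog justifies a double knockdown.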